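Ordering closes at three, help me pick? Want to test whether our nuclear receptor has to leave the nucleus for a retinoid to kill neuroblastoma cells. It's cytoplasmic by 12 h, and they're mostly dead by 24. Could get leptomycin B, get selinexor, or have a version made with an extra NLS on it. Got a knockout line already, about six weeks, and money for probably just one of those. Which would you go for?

Get the extra-NLS version. With a knockout line in hand, it's the only option that tests whether your receptor in particular has to leave. Leptomycin B and selinexor block CRM1, trapping hundreds of proteins including p53, and can kill neuroblastoma cells on their own over 24 hours. You also may not have a CRM1 cargo.

Order two or three tandem SV40 NLS copies on a short flexible linker, at whichever end is known to tolerate a tag. Without that information, I'd use the N terminus, away from the ligand-binding domain's activation helix. You need matched wild type in the same vector, so have the NLS flanked by restriction sites and cut it out yourself. Use a selectable lentiviral backbone, inducible if you have one, and confirm before three that delivery takes no more than about two weeks.

That leaves two weeks to make pools and two for experiments. Compare knockout plus empty vector, wild type and NLS receptor at similar, near-endogenous expression. Score localization at 12 hours and death at 24 and 48 across a few retinoid doses, so that you can tell protection from delay. Check that the NLS version still induces a known target gene.

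If wild type restores killing and a functional, nuclear NLS version doesn't, you have good evidence that exit is required. If both kill while the NLS version stays nuclear, exit is dispensable. Should it come out anyway, export may be overpowering it, or the nuclei may already be leaky at 12 hours. An unrelated soluble nuclear protein will help distinguish those, as will a caspase inhibitor if you can borrow one.

One thing would change my order: if the knockout dies as readily as the parental line, there is nothing to rescue, so save the money. If the construct can't arrive in time, add the NLS by PCR. Failing that, take selinexor, titrate from about 10 nM to 1 µM with drug-only controls, and treat the result as supporting evidence.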